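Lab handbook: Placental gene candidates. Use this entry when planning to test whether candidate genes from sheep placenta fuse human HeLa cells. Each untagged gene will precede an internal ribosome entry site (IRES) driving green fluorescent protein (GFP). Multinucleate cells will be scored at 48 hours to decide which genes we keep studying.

1. Retest negatives beside the untagged gene alone, matching backbone and DNA amount. In 293T cells, two rotavirus species I NSP1-1 proteins fuse alone, yet IRES-GFP versions give green, unfused cells. Sheep genes might be missed likewise.
2. Score separate wells at 18 and 48 hours, since that discrepancy could reflect later scoring.
3. Include empty vector, GFP and a known fusion protein, because negatives require a working assay.
4. Keep genes that clearly fuse in any condition. For the rest, try another line and check expression.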